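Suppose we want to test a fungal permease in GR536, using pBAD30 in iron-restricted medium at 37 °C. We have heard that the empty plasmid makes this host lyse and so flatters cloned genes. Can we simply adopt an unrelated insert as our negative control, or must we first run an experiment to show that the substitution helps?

A growth curve records biomass made minus biomass lost. Assume, as a bookkeeping simplification, that net growth rate is r = g − d, where g is growth and d is lysis.

The candidate's advantage over any control is then:

Δr = (g_candidate − g_control) + (d_control − d_candidate).

We want the first term. However, empty pBAD30 promotes lysis in ϕ80-carrying GR536, and an irrelevant insert can reduce it. The second term can therefore make Δr positive even for a useless permease.

An unrelated-insert control lowers d_control and shrinks that term. Setting it to zero would assume that both inserts leave equal lysis, and some lysis may persist with either. So also include the plasmid-free host, which has no vector-driven lysis to relieve, and ideally an inactive permease. Repeat the comparison in iron-replete medium, omitting antibiotic throughout, to expose benefits unrelated to iron.

The substitution is established for your host, vector, medium and temperature, so adopt it without a preliminary trial. Conclude complementation only when the permease outgrows these controls specifically under iron restriction.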